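A hasty reader, seeing a tagged protein spread through a chloroplast's fluid interior, would call it a soluble protein. Yet in isolated leaf cells kept dark, a protein of the internal membranes can look just like that. Its insertion probably needs a proton gradient generated by light. The general point is that a properly made, properly addressed protein can stop before its destination.

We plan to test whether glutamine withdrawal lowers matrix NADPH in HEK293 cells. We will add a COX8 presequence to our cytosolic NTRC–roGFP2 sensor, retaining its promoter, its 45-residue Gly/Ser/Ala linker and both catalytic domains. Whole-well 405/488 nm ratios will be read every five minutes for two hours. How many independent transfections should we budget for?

Replication helps only if the signal comes from the intended place, and this plan assumes delivery without observing it. Match the parts:

- **Cargo:** the membrane protein corresponds to the sensor.
- **Destination:** the chloroplast's internal membranes correspond to the mitochondrial matrix.
- **Stopping place:** the chloroplast's fluid corresponds to the cytosol.
- **Mistake:** a wrongly assigned home corresponds to a cytosolic reading labelled "matrix".

More transfections would sharpen the wrong measurement, and a fall confined to the matrix could be missed.

The fixes do not match, since this sensor needs a change to the cargo itself. It fails to accumulate in mitochondria with 45 linker residues, but does so with 30, with no loss of NADPH response. The mechanism is unknown.

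Budget first for a 30-residue construct with the same presequence, leaving stronger presequences and new linker compositions aside. Image both lengths against a mitochondrial marker. Then run a pilot with the localized, responsive version, including time-matched untreated wells, and calculate the replicate number from its variation between transfections.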